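Biological material enters an experiment in a state set by its recent surroundings, and uniform testing does not erase that state.

Arabidopsis seedlings that wait several days in small wells show fainter, delayed daily rhythms when later recorded in darkness. The reason is unknown. Anyone comparing a plate that waited with a freshly loaded one could mistake the difference for a property of the plant lines.

Similarly, C57BL/6J mice learn to fear a tone more readily after watching others receive it with a shock, but observers housed alone from the previous day learn less well. This too is unexplained, and the animals' shared genotype gives no warning of it.

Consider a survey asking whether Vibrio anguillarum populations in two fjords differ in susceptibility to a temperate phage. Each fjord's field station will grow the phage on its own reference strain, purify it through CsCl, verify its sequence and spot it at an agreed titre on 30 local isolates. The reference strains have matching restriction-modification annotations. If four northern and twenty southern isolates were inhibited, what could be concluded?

The stations share an assay, but their materials reach it by different routes, so earlier differences may survive into the scores. Each reference strain is to the phage what the well is to the seedling or the cage to the mouse, although no common mechanism is implied. If the northern strain yields narrower stocks, northern bacteria will look more resistant even if the populations are alike.

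The result therefore could not establish a regional difference. Propagation host alone can move a spot-test range from about 10% to 70% of a panel. Such a shift is possible rather than assured, and may arise through DNA methylation. Sequence identity, purification and matching gene lists do not exclude it. The stations should exchange stocks and test both on all sixty isolates, side by side, at equal titre and in triplicate. They should then compare fjords within each stock, and accept a regional difference only where it remains.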